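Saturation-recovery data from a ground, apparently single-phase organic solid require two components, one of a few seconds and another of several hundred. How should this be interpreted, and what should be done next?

The likeliest explanation is that grinding has created two populations of the same solid. Assuming these are proton data, the slow component comes from relatively intact crystals, and the fast one from fine, damaged or partly amorphous particles. Spin diffusion averages relaxation over tens to hundreds of nanometres, so distinct components imply regions separated on at least that scale. They need not be different polymorphs, and two exponentials may simply approximate a broad distribution.

The quickest test is to measure unground or freshly recrystallized material under identical conditions. Then compare carbon CP-MAS spectra of the ground sample at recovery delays of about 5 seconds and several hundred seconds.

- The same shifts, perhaps with broader lines at the short delay, support grinding damage. Annealing well below the melting point should reduce the fast fraction, and gentler grinding should prevent it.
- Different sharp peaks at the short delay indicate another form or an impurity. Check by powder diffraction, DSC and solution NMR, and recrystallize if necessary. Short delays can greatly exaggerate a minor phase.
- A fast proton component with no corresponding carbon signal suggests water, mobile solvent or probe background. Run the empty rotor and dry a portion, provided it is not a solvate.

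Check the measurement too. The signal should be near zero immediately after saturation; if it is not, adjust the pulse train. Use 15 to 20 logarithmically spaced delays from 0.1 seconds to about five times the long T1, because both the slow time constant and the fractions are unreliable without the plateau. Do not report the fast fraction as amorphous content without calibration, since it includes crystalline material relaxed by nearby disorder.

For subsequent spectra, recycle at about 1.3 times the T1 of the population you want for best sensitivity, or five times the long T1 for full recovery. If the short-delay spectrum is sharp and matches the slow one, use the fast component to save time on assignment experiments.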